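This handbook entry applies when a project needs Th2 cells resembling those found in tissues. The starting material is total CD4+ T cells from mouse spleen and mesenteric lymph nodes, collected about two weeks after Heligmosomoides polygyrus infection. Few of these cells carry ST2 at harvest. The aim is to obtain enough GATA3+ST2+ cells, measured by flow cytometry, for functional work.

The common first instinct is anti-CD3/CD28 stimulation, which decreases ST2+ frequency and yield even when IL-33 is included.

1. Seed 0.5 million cells/mL in complete RPMI without activating antibodies, IL-4 or anti-IFN-γ, because infection has already supplied the priming.
2. Add 100 U/mL human IL-2 for growth and 25 ng/mL mouse IL-33 as the tissue signal.
3. For extra yield, include both TSLP and IL-25 at 25 ng/mL each, because either alone adds nothing.
4. Count GATA3+ST2+FOXP3− cells after five days, since they accumulate gradually and percentages can conceal poor recovery.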